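Is a small reading evidence of a small response? Stimulated neutrophils produce oxidants that can be detected as light. In several mammals the glow crests within a quarter of an hour, but in horse blood it takes about four times as long. The cause is unknown and may partly lie in the protocols. A half-hour recording therefore shortchanges the horse.

More generally, a measurement made before a curve turns gives only a lower limit on its height.

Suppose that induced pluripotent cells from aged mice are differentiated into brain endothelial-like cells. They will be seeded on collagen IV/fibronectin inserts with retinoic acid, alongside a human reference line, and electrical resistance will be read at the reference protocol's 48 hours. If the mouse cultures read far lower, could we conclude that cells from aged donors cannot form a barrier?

The reference line has determined when both are measured. It stands where the faster mammals stood, and the mouse cultures may be the horse, still rising when observation ends. Their capacity would be underestimated, and a delay blamed on age.

This remains a suspicion for reprogrammed cells, but there are grounds for it. Cells derived from mouse embryonic stem cells register about 140 Ω·cm² on day 3, and reach 350–400 only after a week. The conclusion is therefore unsupported.

To test it, include cells from young mice, and retain collagen IV/fibronectin, which gives the embryonic-derived cells more than twice the resistance of laminin-511. Feed daily with 10 µM retinoic acid and follow resistance through at least day 11. Judge each line on its own plateau, expected around days 5–10, and keep any that are still rising.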